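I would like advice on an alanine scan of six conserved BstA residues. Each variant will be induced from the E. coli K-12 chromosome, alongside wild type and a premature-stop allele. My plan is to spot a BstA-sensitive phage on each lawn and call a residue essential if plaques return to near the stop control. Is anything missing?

Measure phage multiplication in broth as well. Induced BstA in E. coli frequently shows more protection there than on spots, so a seemingly dead variant might still defend. Induce cells at OD600 0.4 for 15 minutes, infect at a final 100–1000 PFU/mL and shake for 2–4 hours. Treat with chloroform, spin, and titer on susceptible cells lacking BstA. Compare final-to-input ratios with both controls in biological triplicate, checking that the variants leave growth normal. Shortlist a residue as essential only if its substitution removes protection in both assays.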